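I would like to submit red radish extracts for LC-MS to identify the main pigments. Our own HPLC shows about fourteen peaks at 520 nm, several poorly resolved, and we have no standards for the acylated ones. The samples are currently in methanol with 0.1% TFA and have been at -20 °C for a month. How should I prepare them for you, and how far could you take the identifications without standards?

Please send them dried and free of TFA, which suppresses ionisation, ideally with a fresh extract alongside. Without standards, we should be able to assign the main peaks tentatively by aglycone, sugar count and acyl groups.

The fresh extract matters because acidic methanol can remove or methylate the malonyl groups on radish pigments, so some of your fourteen peaks may be storage products.

1. Extract about 100 mg of freeze-dried peel in 5 mL of cold 50% methanol with 1% formic acid, spin, and continue the same day.
2. For both old and fresh extracts, evaporate most of the methanol below 30 °C and dilute with water to under 5% methanol. Avoid drying at this stage, which concentrates the acid.
3. Load onto a conditioned C18 cartridge, wash with five volumes of 0.1% formic acid, and elute with 60% acetonitrile containing 0.1% formic acid.
4. Remove the acetonitrile under nitrogen, freeze-dry, and send cold in amber vials. About 1 mg is plenty, or send 200 µL of the aqueous concentrate frozen.
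5. Include your chromatogram, column details, gradient and a blank taken through the cleanup. Diode array spectra help too, since a band around 310 to 330 nm indicates aromatic acylation.

I'd expect mostly pelargonidin glycosides carrying coumaroyl, feruloyl or caffeoyl groups, often with malonyl as well. Accurate mass and MS/MS can usually distinguish these even when peaks overlap, although isomers will need a shallower gradient or a phenyl column. Peaks enriched in the old extract that are 86 Da lighter or 14 Da heavier than a fresh pigment would suggest storage damage.

MS won't reliably establish sugar identity, linkages, exact acyl positions or cis versus trans forms. Published radish profiles will strengthen the assignments, and alkaline hydrolysis can show whether the peaks share one parent glycoside. Proof would take NMR on a few milligrams of each isolated pigment. For amounts, report your 520 nm areas as pelargonidin 3-glucoside equivalents.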